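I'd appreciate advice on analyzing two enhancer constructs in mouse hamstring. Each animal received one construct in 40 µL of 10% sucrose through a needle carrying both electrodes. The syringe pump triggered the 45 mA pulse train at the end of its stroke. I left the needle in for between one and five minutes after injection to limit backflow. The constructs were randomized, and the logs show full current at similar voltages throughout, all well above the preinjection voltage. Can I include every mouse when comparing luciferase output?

Yes, include them all and make the ordinary comparison between two groups.

A variable wait would worry me if it came between a sucrose injection and the pulses. Muscle conductance climbs back over a few minutes, so animals pulsed late at a fixed current receive a weaker field and express less. In your setup, the pump fired the pulses as the injection finished. The minutes with the needle in place came afterward, when a change in conductance could no longer alter the field delivered. Your logs agree, since a raised voltage at full current means that conductance was still low. There is no reason to correct the field for those minutes or to discard the animals with longer waits.

Subtract background, take the logarithm of each animal's signal, and plot the individual values by construct. If the distributions look reasonable, compare them with Welch's t-test, treating the mouse as the experimental unit. Transform the mean difference and its 95% confidence interval back to the original scale, and report the result as a fold difference between enhancers.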